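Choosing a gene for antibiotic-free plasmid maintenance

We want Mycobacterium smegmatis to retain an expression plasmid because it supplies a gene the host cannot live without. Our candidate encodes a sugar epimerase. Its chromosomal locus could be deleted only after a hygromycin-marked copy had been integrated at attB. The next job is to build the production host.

Usually this result is taken as proof of essentiality, but allelic exchange can miss healthy mutants, and a healthy null could shed your plasmid.

1. Transform the deleted strain separately with equal amounts of empty and gene-carrying kanamycin attB vectors. The latter shows that replacement works.
2. Select with kanamycin alone under production conditions, so the resident copy can leave.
3. Check hygromycin-sensitive colonies by PCR and Southern blot to exclude retained copies.
4. Proceed if only the gene-carrying vector replaces the resident. Ready replacement by both means the gene is dispensable.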